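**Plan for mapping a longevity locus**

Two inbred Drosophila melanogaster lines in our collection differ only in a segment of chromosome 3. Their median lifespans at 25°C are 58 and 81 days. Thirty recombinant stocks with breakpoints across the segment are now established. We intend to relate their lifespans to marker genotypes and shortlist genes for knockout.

First, test both parents and all thirty recombinants for Nora virus by RT-qPCR, using adults aged three weeks or more. This widespread, silent infection can give unaffected lines a seeming advantage of roughly 30–60%, so the map could be chasing contamination. Even the 58-day parent may be sick.

If anything tests positive, bleach eggs from the whole panel and let them acquire bacteria from unused food, keeping out droppings from unscreened flies. Assay the progeny, and later the aging cohorts, since routine transfers can reintroduce virus. Begin mapping only if the cleaned parents still differ.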